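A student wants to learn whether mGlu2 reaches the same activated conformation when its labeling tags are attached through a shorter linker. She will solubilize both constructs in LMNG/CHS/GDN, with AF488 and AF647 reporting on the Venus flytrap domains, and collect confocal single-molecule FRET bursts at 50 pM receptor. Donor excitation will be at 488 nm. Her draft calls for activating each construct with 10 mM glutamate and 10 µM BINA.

Cut BINA to 1 µM for both constructs, and leave glutamate at 10 mM.

**Question 1. What is wrong with the drafted dose, given that BINA has no label?**

Adding BINA raises fluorescent background when solubilized mGlu2 is excited at 488 nm. The basis is hands-on experience, with no measured comparison behind it. At 10 µM, the modulator outnumbers her receptors 200,000 to one, so even faint emission from the addition competes with the bursts she needs to detect.

**Question 2. Why does a tenth of the dose still do the job?**

Fluorescence is roughly proportional to concentration, but binding levels off. At 1 µM, bursts stand clear enough to give usable histograms, and BINA still promotes full reorientation of the Venus flytrap domains when a full agonist is saturating.

**Question 3. When is 10 µM appropriate, and does that apply to her?**

It remains the dose for Cy3B or AF546 excited at 535 nm. Her constructs both carry AF488, so she should compare them in 1 µM BINA and 10 mM glutamate.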